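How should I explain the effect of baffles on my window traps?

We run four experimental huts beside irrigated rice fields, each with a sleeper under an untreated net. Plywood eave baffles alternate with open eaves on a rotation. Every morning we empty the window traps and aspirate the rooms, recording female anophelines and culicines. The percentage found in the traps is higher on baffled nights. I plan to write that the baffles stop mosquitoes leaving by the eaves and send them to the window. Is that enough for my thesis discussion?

Best answer: Look at the actual counts before offering that explanation. Your percentage is T/(T+R), with T the trap count and R the room count. It can climb by some 20 points with no extra mosquitoes trapped, simply because fewer are in the room. Baffles might cause that by hindering entry. Neither your rotation nor a significant difference in percentages rules this out.

1. List T, R and T+R per hut-night under each eave setting, keeping anophelines and culicines apart.
2. Estimate a baffled-to-open ratio and confidence interval for each count, using a model that allows for hut, sleeper and date. The ratio for T matters most, because it tells you whether the trap caught more.
3. Divide the pooled trap ratio by the pooled room ratio. This gives the odds ratio for your pooled percentage and shows which count moved it.
4. Choose your sentence accordingly. If T is flat or lower and R drops, write, "The share rose because fewer mosquitoes were found in the room, with no demonstrated increase in capture." A smaller total despite blocked exits suggests restricted entry, although you can only call that possible, since you did not measure entry. If T climbs and the total holds or grows, your diversion explanation is plausible.

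Give any percentage calculated against control huts the same treatment, because baffling the controls changes that denominator too. When you quote expected performance, use the eave setting most like nearby homes and mention that escapees went uncounted.

The evidence for this concern is thin and other labs report mixed results, so let your own counts show whether it applies. Diversion can happen, perhaps in one mosquito group alone, and a wide interval leaves room for a real gain.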